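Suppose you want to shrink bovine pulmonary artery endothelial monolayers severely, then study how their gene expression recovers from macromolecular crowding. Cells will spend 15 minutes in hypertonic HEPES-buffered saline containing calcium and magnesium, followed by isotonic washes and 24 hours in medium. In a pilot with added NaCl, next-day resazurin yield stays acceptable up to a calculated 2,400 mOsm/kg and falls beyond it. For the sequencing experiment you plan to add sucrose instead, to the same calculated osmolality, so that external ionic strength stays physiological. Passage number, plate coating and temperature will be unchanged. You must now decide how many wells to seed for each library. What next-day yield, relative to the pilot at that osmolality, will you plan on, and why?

The pilot puts 2,400 mOsm/kg at the edge of tolerance, so any extra stress could cost many cells. About 2,100 of those milliosmoles come from added solute, which means roughly 1.05 molal NaCl or 2.1 molal sucrose.

Matching by calculated osmolality comes from dilute solutions, where particles count about equally. These solutions are far from dilute. NaCl at this concentration has an osmotic coefficient a little below one, while heavily hydrated sucrose has one near 1.2. The pilot therefore probably delivered about 2,250 mOsm/kg, whereas sucrose would deliver about 2,800. That is roughly a quarter more, starting from where yield already begins to fall.

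The swap also assumes that both solutes stay outside. Severely shrunken cells can admit sodium and chloride through transporters and leaks, which cushions their water loss. Sucrose offers little such relief, so I expect deeper, more sustained shrinkage. Physiological ionic strength outside does not protect the interior, where the cell's own salts concentrate as water leaves.

There is an argument in the other direction, because less salt loading should mean less swelling on return to isotonic buffer, and sucrose can stabilise membranes. That may offset some injury, but I would not expect it to cancel the additional dehydration. The syrupy solution will also rinse away slowly, lengthening the exposure somewhat, and cells that have pulled away from their neighbours may be lost during washing.

Sucrose uptake by endocytosis should be minor in 15 minutes. Calcium and magnesium are present, and coating, passage and temperature are unchanged, so none of those should separate the experiments. Direct interference with resazurin is unlikely after washes and a day in medium.

I will plan on about one third of the pilot's next-day yield and seed three times as many wells per library. Before committing the sequencing batch, I would run one small sucrose plate through the exact washes and measure next-day RNA per well. I am fairly confident that yield will be lower, although results differ between laboratories on whether sucrose is more damaging than NaCl at the same calculated osmolality. The fraction is a rough planning estimate, since the pilot as described does not tell me how steeply survival falls beyond its limit.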